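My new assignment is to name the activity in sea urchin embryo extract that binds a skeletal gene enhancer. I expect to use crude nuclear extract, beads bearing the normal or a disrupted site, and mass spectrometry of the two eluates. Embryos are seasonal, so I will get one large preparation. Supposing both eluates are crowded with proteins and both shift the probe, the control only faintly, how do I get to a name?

A faint shift in the control would mean that I can't safely strike out everything found there, because my factor could go too. Normal-site beads take much of a factor out of solution, whereas disrupted-site beads leave most behind. I can use that by sending half the extract over disrupted-site beads and its supernatant over fresh normal-site beads. The control half goes in the reverse order, leaving little factor to reach its final eluate.

That works for Elba in prefractionated fly extract. My crude urchin material might do just as well with one pass, so I'll spend a small aliquot finding out. I'll keep bead volumes equal between rounds, wash with rising salt, and elute all four sets with 1 M KCl for gel shifts and a silver stain. The first pair gives me the ordinary comparison.

With a depleted control, I could subtract, rank by spectral count, and test the best candidates individually and mixed, followed by competition and supershift. The season's preparation gets two rounds only if they keep most of the normal-site activity while cutting background or the control shift.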